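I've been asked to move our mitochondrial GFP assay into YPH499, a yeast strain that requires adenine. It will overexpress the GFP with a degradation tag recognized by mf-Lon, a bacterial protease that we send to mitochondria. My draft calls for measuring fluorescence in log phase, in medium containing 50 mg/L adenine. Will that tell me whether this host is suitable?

In W303 ade2-1, this reporter visibly fades only when adenine becomes scarce. Whether YPH499 shares that behavior is unsettled, but if so, my draft would reject a usable host.

I'll split high-adenine cultures, with and without protease, into 50 and 2 mg/L adenine at equal glucose, then compare each with its protease-free partner after about four hours. Loss only at 2 means I adopt the shift. Loss at both means I rely on protease-free and protease-only controls. With no loss, I'll verify genotype, tag and protease expression before extending the incubation.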